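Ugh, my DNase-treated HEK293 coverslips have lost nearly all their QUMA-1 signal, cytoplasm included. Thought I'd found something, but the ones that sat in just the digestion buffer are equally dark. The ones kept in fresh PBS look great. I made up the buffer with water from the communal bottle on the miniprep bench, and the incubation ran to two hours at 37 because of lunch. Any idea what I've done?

You've most likely digested the RNA with RNase from the communal water. Miniprep resuspension buffer is full of RNase A, and two hours at 37 °C gives a trace plenty of time. Since buffer alone did it, there's no evidence that the DNase removed anything relevant.

Less likely, the long warm incubation let RNA leach from lightly fixed cells, or leftover digestion buffer interfered with staining. To check, wash a dark coverslip well in fresh PBS and restain it. If QUMA-1 comes back, it was the buffer conditions. If it doesn't, and a total RNA stain is also dim, the RNA is gone and those coverslips can't be rescued.

For the repeat, make fresh buffer with nuclease-free water, use filter tips and work away from that bench. Digest with RNase-free DNase I at about 50 U/ml for 30 minutes at 37 °C, adding RNase inhibitor at 1 U/µl. Alongside, incubate coverslips in old buffer, new buffer and PBS for the same time. Loss only in the old buffer confirms that it's the culprit. If they all fade, fix new cells in fresh 4% PFA for 15 minutes.

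Include DAPI to confirm that the DNase worked. You should see the nuclear DNA stain drop while cytoplasmic QUMA-1 stays bright.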